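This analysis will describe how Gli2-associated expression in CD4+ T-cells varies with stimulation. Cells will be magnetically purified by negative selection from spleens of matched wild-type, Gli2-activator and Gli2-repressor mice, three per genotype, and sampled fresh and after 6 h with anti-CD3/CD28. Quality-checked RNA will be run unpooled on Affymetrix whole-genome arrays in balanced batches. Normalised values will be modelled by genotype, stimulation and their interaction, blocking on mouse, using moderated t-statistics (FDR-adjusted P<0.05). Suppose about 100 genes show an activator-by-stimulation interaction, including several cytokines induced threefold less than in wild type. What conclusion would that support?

The interaction term tests whether the change from fresh to stimulated cells differs between activator and wild-type mice. It therefore identifies altered responses to stimulation, beyond any constant difference between genotypes. A cytokine induced 30-fold in wild type and 10-fold in activator cells would be one example.

With thousands of genes and three mice per genotype, could noise or hybridisation artefacts account for the list? Unpooled samples allow mouse-to-mouse variation to be accounted for, moderated statistics stabilise the variance estimates, and the FDR adjustment allows for the number of tests. Roughly five or fewer of the 100 calls would be expected to be false. A technical artefact would have to track a particular combination of genotype and stimulation across independent mice, which is unlikely with quality-checked RNA and balanced batches. The small sample mainly means that weaker interactions will be missed, and it gives no reason to discount threefold effects that pass the threshold.

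Each gene will be reported with its interaction estimate, confidence interval and expression in both states, and the repressor comparison will be presented alongside as a separate contrast.

The result would support the conclusion that the effect of activator Gli2 on gene expression in CD4+ T-cells depends on stimulation. Cells from activator mice have an altered early response to anti-CD3/CD28 involving about 100 detectable genes, including roughly threefold weaker induction of several cytokine transcripts at 6 h.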